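A growth assay with fosmidomycin is meant to show how badly malaria parasites suffer when their isoprenoid synthesis is blocked. In medium containing human plasma, however, they scavenge a replacement lipid, probably geranylgeraniol. They tolerate more drug, and their own synthesis appears less important.

Plant biologists follow RNA movement between cells by the bleaching that a silencing RNA causes around leaf veins. Mutants with defective movement can still bleach, probably because sap and less affected channels also carry the RNA. Each assay records an outcome that can be reached in two ways, and the experimenter's setup determines how freely the second operates.

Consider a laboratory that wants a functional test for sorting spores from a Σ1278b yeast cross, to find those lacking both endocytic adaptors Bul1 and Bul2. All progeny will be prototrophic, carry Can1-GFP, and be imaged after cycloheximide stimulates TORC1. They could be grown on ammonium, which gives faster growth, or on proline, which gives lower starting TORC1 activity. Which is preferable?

This test also infers a missing part from a final outcome, so it works only where nothing else can produce that outcome. Internalisation of the Can1 transporter is the counterpart of parasite growth or bleaching, and the nitrogen source, like plasma, sets the conditions. Analogy cannot say which source is safe. It is a particular fact about Can1 that on proline, cycloheximide internalises it independently of Bul1/2 and of the adaptor Art1. The desired double mutants would look normal and be discarded. Parasite salvage can be disabled by a knockout, but this response has no known mechanism and must be avoided.

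Choose ammonium, on which the response requires Bul1/2 and cycloheximide still raises TORC1 activity. Use minimal medium at pH 6.1 with 10 mM ammonium sulfate. Exclude arginine, lysine and histidine, since these substrates may let Art1 remove Can1. Apply 50 µg/mL cycloheximide for three hours, alongside known wild-type and double-mutant controls, and keep the progeny whose fluorescence stays at the plasma membrane.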